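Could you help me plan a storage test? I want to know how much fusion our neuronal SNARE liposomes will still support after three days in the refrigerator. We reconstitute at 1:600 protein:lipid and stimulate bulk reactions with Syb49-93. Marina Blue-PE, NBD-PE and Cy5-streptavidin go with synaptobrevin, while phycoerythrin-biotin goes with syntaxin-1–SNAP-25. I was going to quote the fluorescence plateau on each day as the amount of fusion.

Store a second pair with the probes reversed, matching size, protein content and probe loading. With Syb49-93, your arrangement gives plenty of lipid mixing but very little content mixing, and reversal lowers both. Your plateau therefore reflects labeling as well as activity, and lipid mixing alone cannot prove fusion.

Measure both signals from both pairs before and after storage. If the pairs differ by more than batches normally do, repeat with a new preparation. Should the difference remain, show the storage time course for each orientation and quote neither as the amount of fusion.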